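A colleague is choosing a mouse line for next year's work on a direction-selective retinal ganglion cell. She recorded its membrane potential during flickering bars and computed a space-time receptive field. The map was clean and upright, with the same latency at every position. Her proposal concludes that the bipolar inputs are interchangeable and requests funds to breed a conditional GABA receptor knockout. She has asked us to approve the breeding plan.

The breeding decision should wait, because the map does not show that the inputs are interchangeable. Inputs with identical kinetics can generate nearly as much selectivity as a timing gradient if their receptive fields differ in size, orientation or surround. Every bar recruits many overlapping inputs, and their sum conceals those differences.

She should first image glutamate release in small regions across the dendrites, using 20 µm bar noise at several orientations. For each site, she should measure time course, width at half maximum, elongation and surround. She can then regress these on position along the preferred axis, allowing for cell and animal. Finally, she should sum the fitted inputs, predict motion responses withheld from fitting, and equalize each property in turn to see how much tuning depends on it.

Spatial mechanisms are supported by models, and their prevalence in tissue is unknown. Inhibition could still be powerful, and glutamate imaging cannot exclude it. The knockout may prove worthwhile, but an upright map alone does not justify it.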